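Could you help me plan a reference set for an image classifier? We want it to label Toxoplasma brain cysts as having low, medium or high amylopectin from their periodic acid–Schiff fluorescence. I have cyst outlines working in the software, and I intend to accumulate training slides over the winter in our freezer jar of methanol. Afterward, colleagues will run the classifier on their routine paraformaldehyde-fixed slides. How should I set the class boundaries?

A cyst's brightness after this stain depends on how it was preserved as well as on its amylopectin. Methanol fixation with freezer storage weakens the signal, although relative trends remain. Boundaries learned from your dim slides would tend to push your colleagues' cysts into classes that are too high.

1. Build the reference set from cysts fixed for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS) and held in PBS at 4 °C. The granules are water-insoluble, so they do not need alcohol to retain them.
2. Have all users match that preparation, your staining times and one exposure that avoids saturation.
3. In each central optical section, divide the pixels in each intensity bin by the cyst's total pixels. Try 8-bit cutoffs of 10, 25 and 50, tune them to your histograms, and lock them before defining classes from those fractions.
4. Leave out any existing methanol slides, because no correction factor is established.

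Whether a whole winter in PBS affects brightness is unknown. Check by staining portions of one preparation early and late.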